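About 35 mM citrate-phosphate is enough to give yeast a long lag at neutral pH. The buffer is there only to stop the medium turning acidic, and why it delays growth is unknown. A slow culture can therefore reflect the recipe.

Similarly, a protein formulated with the detergent CHAPS can unfold at unexpectedly mild temperatures, probably because detergent binds its exposed oily patches. It then looks short-lived in storage tests. These cases share a pattern: an accessory ingredient in great excess alters the behaviour being judged.

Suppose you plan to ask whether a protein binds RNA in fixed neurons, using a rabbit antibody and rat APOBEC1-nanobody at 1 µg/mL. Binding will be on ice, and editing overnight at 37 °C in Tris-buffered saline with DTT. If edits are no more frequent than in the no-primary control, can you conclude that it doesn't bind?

The accessory ingredient here is roughly 150 mM NaCl, and the behaviour is editing. Salt may loosen the enzyme's contact with RNA, so a true binder could score negative.

The purified fusion can edit about 25% overnight in low salt, but nothing visible by Sanger sequencing at 75 mM NaCl or at 25 °C. Unlike the unwanted effects above, this reversible inhibition is useful during targeting. Before trusting a negative result, do the following.

1. Assay a test RNA at 20, 50, 75 and 150 mM NaCl, since results vary between laboratories.
2. Bind the fusion and wash in saline on ice to suppress premature editing.
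3. Rinse twice in cold low-salt buffer.
4. Edit overnight at 37 °C in 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl.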